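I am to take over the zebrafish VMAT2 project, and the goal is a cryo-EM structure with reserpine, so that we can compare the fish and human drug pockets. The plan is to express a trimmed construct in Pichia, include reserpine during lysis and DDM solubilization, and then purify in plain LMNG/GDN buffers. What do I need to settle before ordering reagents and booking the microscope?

The main thing missing is a dose of reserpine at the end. Its near-irreversible reputation tempts me to think that one early exposure will do. But with truncated human VMAT2 from Pichia, that schedule moves some transporter into a complex with yeast cytochrome c oxidase, and the complex purifies with an empty pocket. It does bind reserpine supplied afterward, with no proton gradient.

Labs differ on this result, and it is unproven for the fish protein, so I will start from the human recipe and verify it. That means incubating the purified sample with 100 µM reserpine for 2 hours on ice. I will take aliquots of each size-exclusion peak before and after, remove free drug, and measure reserpine per transporter by LC-MS, subtracting a nonbinding mutant's signal to allow for drug in micelles.

A heavier peak would prove neither binding nor a dimer, so it gets a gel and a mass spectrometry search against Pichia proteins. I will order enough reserpine for both additions and book the microscope for after the occupancy measurement.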